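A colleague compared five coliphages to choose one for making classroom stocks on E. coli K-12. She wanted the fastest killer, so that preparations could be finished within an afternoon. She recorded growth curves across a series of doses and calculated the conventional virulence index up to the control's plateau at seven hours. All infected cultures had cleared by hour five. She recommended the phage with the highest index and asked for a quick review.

Her recommendation stands. Ending the integral at the control's plateau is misleading when phages lyse after that point, because a host range screen then records susceptible strains as resistant. Such screens call for a fixed 24-hour area, with speed reported separately. Here, every culture cleared at least two hours before the cutoff, so no lysis was missed. The conventional index rewards rapid killing, which is exactly what she needs for stock preparation. She should keep the calculation and proceed with her chosen phage.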